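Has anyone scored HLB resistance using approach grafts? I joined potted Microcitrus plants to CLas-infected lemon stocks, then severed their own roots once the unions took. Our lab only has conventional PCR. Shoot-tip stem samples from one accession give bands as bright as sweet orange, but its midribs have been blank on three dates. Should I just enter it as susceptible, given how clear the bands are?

No, enter it as unresolved. Those bands may come from bacteria, living or dead, delivered by the lemon. Even a strong tip signal can occur in wood that infects nothing.

Continue sampling leaves, and graft apical budwood onto healthy sweet orange, checking recipient leaves at 12 and 24 months. Lastly, prune to 5 cm above the union and test the regrown leaves after 30 days. Reserve "susceptible" for reproducible leaf infection or control-level transmission. If everything except stems stays negative while identically treated controls turn positive, keep it under observation as apparently resistant.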